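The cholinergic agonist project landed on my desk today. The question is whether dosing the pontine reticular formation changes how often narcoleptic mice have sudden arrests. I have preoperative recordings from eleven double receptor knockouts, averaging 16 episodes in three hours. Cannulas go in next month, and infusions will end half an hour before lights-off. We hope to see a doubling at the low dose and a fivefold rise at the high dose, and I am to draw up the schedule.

Normally I would halve the baseline to allow for surgery, but that could overstate my control count tenfold. A pontine implant combined with a fresh vehicle infusion can leave only about 5% of arrests, a loss that intraperitoneal saline does not cause. My working figure is therefore 0.8 per session, bracketed by 0.32 and 1.6.

For a crossover at 80% power and two-sided 5% significance, I need n = 7.85 × [1/m + 1/(Rm)] / (ln R)² mice, with m the total vehicle count per animal and R the rate ratio. At m = 0.8, a fivefold rise takes about five mice, a doubling about 31, and a halving over sixty. Session variability will add more. With one session per treatment, only our high dose looks feasible.

The 5% figure has little evidence behind it, so I will film a few implanted mice with and without vehicle and recalculate. I will also report preoperative counts, since a rise that stays below 16 might partly be the drug undoing the procedure's suppression.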